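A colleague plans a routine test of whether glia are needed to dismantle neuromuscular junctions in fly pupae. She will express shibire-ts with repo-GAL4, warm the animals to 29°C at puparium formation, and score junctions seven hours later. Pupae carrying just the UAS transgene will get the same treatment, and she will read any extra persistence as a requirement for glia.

The plan lacks the control that matters most. Even with shibire absent, repo-GAL4 leaves half or more of muscle 4 junctions in place at this time and temperature. Her UAS-only animals will look nearly normal and give no warning, so she would see a striking difference even if shibire did nothing.

She should cross the driver to the background strain in the opening round, process those pupae with the rest, and report both controls. I would approve the plan once the driver-only animals are the reference for judging shibire.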